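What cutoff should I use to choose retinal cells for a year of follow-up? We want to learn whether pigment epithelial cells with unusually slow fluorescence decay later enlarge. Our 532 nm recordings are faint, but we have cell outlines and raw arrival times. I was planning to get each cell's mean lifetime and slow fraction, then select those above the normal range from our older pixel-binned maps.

That range could flag normal cells. Fitting a cell's combined photons generally yields longer mean lifetimes than pixel binning, possibly by revealing the sparse tail. Reports are inconsistent, and photon numbers and fitting algorithms can alter the gap, so quantify it by fitting your controls both ways.

Slow fractions repeat badly even after pooling, so select on phasors. Over each cell's interior photons, calculate g = mean[cos(2πft)] and s = mean[sin(2πft)], with arrival time t and pulse frequency f. Rebuild your normal range in those coordinates, and follow cells that fall outside it on repeat scans.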